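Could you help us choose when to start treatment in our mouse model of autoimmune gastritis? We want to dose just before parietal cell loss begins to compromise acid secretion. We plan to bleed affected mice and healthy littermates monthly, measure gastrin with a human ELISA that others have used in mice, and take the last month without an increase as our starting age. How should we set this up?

An unchanged gastrin reading can conceal a real rise: at least one human ELISA previously applied to mice is reported to miss the difference between known high-gastrin animals and controls. Your starting age rests on a null result, so such a kit could make you treat too late.

First obtain serum from about four Kcnq1 knockouts, which lack acid and have high fasting gastrin, and four age-matched controls. Collect it exactly like your monthly samples. For example, fast overnight, ice the blood immediately, spin cold and freeze aliquots promptly at −80 °C. Run these sera with yours, adding twofold dilutions of one knockout serum down to normal levels.

Keep the kit if it shows roughly the expected gap and resolves the dilutions. Otherwise, disregard its flat months and retest reserved aliquots with a mouse-validated assay, such as a radioimmunoassay. If that fails too, examine collection and the reference mice.

Early months may truly show no rise. Start treatment at the last such month, as measured by an assay that separates your reference groups.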